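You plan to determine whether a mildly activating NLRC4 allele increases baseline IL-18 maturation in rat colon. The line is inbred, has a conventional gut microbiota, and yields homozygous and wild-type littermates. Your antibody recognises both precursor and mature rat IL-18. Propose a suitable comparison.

Model answer: The controls may already be receiving the kind of stimulus under test, which would leave little contrast. For example, *Pseudomonas putida* short of iron makes so much of its scavenging pigment that adding more cannot reveal the pigment's power to induce itself.

In mice, commensals induce intestinal IL-18 and probably conceal mild inflammasome mutations. Rat flora may do likewise, producing a false negative, though this is only a suspicion.

To settle it, compare both genotypes germ-free and with their normal flora, matching age and sex. Assay whole colon from all four groups together, and blot for mature IL-18. If masking operates, wild-type levels should collapse without microbes while a mutant excess emerges. Test this as the germ-free genotype difference minus the difference in colonised rats.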